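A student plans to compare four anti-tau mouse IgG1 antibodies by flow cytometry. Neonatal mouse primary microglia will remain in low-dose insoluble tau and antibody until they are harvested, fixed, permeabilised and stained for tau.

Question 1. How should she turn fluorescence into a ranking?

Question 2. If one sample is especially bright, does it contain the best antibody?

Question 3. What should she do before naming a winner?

Answer 1. Rank by net lowering of staining, 1 − candidate/isotype control, within each preparation.

Answer 2. Brightness cannot show that, because it reflects entry minus loss. In images of such cultures, active antibodies reduce staining, whereas one denied Fcγ receptor engagement can give roughly double the control signal.

Answer 3. Since the pattern is known from imaging, she should confirm its direction on the cytometer, comparing complexes with and without anti-CD16/CD32. Dimming under blockade would justify using brightness. If blockade brightens the cells, she should pick the antibody that lowers staining most.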